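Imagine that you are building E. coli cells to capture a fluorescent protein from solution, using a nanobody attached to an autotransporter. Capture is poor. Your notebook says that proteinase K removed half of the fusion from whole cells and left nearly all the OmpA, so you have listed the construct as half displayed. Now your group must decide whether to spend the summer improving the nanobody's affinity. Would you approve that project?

A band fades wherever protease meets its target, including inside cells whose envelopes the fusion has damaged. OmpA can conceal this, keeping around nine-tenths of its signal while soluble periplasmic proteins almost halve. Your nanobody might never have reached the outside, and tighter binding would not fix that.

So, before approving anything, measure periplasmic SurA in those very samples. Compare the fractions surviving digestion. Only if the fusion survives clearly less well than SurA, and unpermeabilized cells stain for it, should you count it as displayed. Otherwise, investigate export first.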